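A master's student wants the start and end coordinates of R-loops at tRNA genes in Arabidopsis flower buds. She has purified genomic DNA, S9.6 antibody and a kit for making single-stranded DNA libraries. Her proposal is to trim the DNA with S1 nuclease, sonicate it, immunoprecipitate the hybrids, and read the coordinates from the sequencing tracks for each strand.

A quick map made this way could put the ends in the wrong places and misrepresent each strand's signal.

**1. Which digestion should she use?** She should add 5 U of mung bean nuclease per 100 µl and incubate overnight at 37 °C, then purify with phenol-chloroform before sonicating.

**2. Why does that suit the question?** It strips off the displaced strand and cuts the junctions, leaving hybrids largely intact for capture.

**3. Could she just shorten the S1 treatment?** She cannot count on that, because even brief exposure can misplace an edge. Other conditions would need validation against a known junction.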